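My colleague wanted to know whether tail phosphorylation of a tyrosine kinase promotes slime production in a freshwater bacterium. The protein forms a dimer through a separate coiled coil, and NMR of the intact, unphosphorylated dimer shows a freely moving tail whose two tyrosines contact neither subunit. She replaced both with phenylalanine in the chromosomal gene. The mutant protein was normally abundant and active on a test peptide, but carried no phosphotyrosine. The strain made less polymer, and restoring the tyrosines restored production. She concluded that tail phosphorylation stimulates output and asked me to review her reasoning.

Her reading is sound, and she can write it up as planned.

Phenylalanine becomes a misleading substitute when the hydroxyl of an unphosphorylated tyrosine helps hold subunits together, as it can in Wzc-like kinases. Removing that hydroxyl may then break the same contact that adding phosphate would break. The mutant imitates the phosphorylated protein, and the conclusion comes out backward. For such a kinase, I would ask her to keep the tail and compare a catalytically dead strain, a phosphatase mutant and the double mutant.

Here, however, the coiled coil holds the dimer together, and the unphosphorylated tyrosines touch neither subunit. There is no hydroxyl contact for her substitutions to destroy, so phenylalanine is a reasonable stand-in for unphosphorylated tyrosine. Those additional strains are unnecessary for her question.

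She should report polymer per unit biomass from independent cultures of the parent, mutant and restored strain. The abundance blot, phosphotyrosine blot and activity assay belong alongside those values. Together, they support her conclusion that phosphorylating this tail promotes slime production.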